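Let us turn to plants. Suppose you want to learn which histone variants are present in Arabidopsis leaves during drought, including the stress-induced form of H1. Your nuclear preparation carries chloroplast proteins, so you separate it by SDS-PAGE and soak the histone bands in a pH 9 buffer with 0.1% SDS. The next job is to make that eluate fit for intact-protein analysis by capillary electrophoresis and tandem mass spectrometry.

Consider what ordinary acetone precipitation could cost you. H1, the very protein you came for, may drop below detection, while other histones acquire +98 Da companions that you could blame on drought. The suspected source of those companions is acetone reacting with itself in base, which would happen whatever the species. An ice bucket and a short incubation offer no assurance.

Instead, bring the eluate to roughly 25% trichloroacetic acid by slowly adding one-third volume of 100% (w/v) stock. Mix, chill on ice for 30 minutes, and collect the protein at 10,000 × g for 10 minutes. Acetone enters only now, as two ice-cold 500 µL washes of an acidic pellet, each followed by 5 minutes at 16,000 × g. Centrifuge at 4 °C throughout. After 20 minutes in air, dissolve the pellet in 100 µL of LC-MS water, dry it under vacuum, and take it up in 50 mM ammonium acetate, pH 9.

Recovery from scarce plant material is uncertain. First take a five-histone standard through at your own load, checking every band and looking for added peaks.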